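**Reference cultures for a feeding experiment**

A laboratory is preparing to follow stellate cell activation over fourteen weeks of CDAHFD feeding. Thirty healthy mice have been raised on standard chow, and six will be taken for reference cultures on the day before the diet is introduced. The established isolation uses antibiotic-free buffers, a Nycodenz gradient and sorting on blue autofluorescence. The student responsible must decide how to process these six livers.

The choice depends on what the donors have eaten. After a couple of months on CDAHFD, livers can give persistently contaminated preparations despite good technique, probably because bacteria arrive from the gut. Such tissue calls for antibiotics in each buffer from digestion onward. It also yields delicate, droplet-laden cells, apparently stellate, whose green autofluorescence needs a separate gate.

These six mice will have eaten only chow, so the established procedure is appropriate. The student should perfuse with EGTA, digest at the normal enzyme strength, wash, and run the gradient using ordinary aseptic technique. Quiescent stellate cells are then collected by their blue fluorescence under 405 nm excitation, counted by hand and plated. There is no fibrotic matrix to justify extra enzyme and no reason to expect contamination from the tissue.

Chow mice processed later as direct controls for diet-fed mice should receive the same antibiotics as those mice, so that drug exposure does not confound the comparison. The six reference cultures, used to describe the starting colony, need no such change.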